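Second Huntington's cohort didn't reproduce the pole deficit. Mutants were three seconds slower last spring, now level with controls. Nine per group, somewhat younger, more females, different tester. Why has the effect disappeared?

My best bet is age, since younger mutants may not have developed the deficit yet, though too much changed to be sure. Next comes sampling noise. With nine per group, the first estimate may have been inflated, or this cohort may have missed a real effect. Then there's the tester, who may train or time differently, or count slides as descents, making impaired mice look fast. Sex could contribute through weight and onset, especially if the genotypes aren't balanced. The line matters too, because BACHD and young N171-82Q mice can descend faster than controls despite motor deficits. That varies between labs, so check slides and falls before reading level times as normal coordination.

Start by plotting individual mice from both cohorts, marked by sex, and calculating a confidence interval for the new difference. If it includes three seconds, the cohorts may not really disagree. Slower controls point toward procedure, while faster mutants suggest age or sliding. If you have videos, have one blinded person rescore both cohorts for turn time, descent time and slides. Compare CAG lengths too if your line's repeat is unstable.

Then retest these mice at last spring's age, on the same pole with the same surface, with two training days and five filmed trials, ideally with both testers. If the deficit returns with both, age was the likely cause. If it doesn't, use rotarod or beam slips to check for a motor phenotype, and size the next cohort for a smaller effect, probably 15 to 20 per genotype, balanced by sex.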